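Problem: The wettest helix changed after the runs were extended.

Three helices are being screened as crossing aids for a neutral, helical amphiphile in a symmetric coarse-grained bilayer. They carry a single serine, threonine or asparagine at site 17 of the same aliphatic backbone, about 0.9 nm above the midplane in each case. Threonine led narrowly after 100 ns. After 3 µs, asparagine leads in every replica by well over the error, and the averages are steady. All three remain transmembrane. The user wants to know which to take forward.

Take the asparagine design forward on the strength of the converged water count. Hydration differences can be small, so an early lead may be nothing more than sampling noise. Runs of at least a microsecond, with agreement among replicas, are the proper basis for a choice.

There would be reason to distrust even a converged water ranking if the polar site moved between designs. A residue close to the bilayer center can lower the barrier by displacing tails without wetting the core, and recognizing it requires counting tail beads there. Here every substitution sits at the same height, so no candidate has that hidden advantage of position.

For the final report, use one selection throughout, covering water beads up to 2.5 nm laterally from the helix and up to 2.0 nm vertically from the center. Subtract the value for a fully hydrophobic helix, and look at the upper leaflet separately as well.

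Agreement between such proxies and crossing barriers varies from lab to lab. Confirm the choice with a free-energy calculation on the winner and the runner-up.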